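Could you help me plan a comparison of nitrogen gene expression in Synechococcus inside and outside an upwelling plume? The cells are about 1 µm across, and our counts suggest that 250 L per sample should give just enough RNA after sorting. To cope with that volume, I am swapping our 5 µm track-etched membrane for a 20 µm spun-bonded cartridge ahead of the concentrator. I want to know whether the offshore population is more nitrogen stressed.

Settle the cartridge first, because it could take nearly half your cells and leave you short of RNA. Fibres catch cells much smaller than the stated rating, and pleats alone barely help.

1. Try 35 µm pleated polypropylene, which can rival your membrane, although evidence across products is sparse.
2. Pump diluted culture through the full rig at field flow, replicating both cartridge and membrane. Multiply cytometer concentrations by volumes, and divide cells recovered by cells loaded.
3. Keep the cartridge if its recovery divided by the membrane's is near one. Otherwise go coarser. Verify with 250 L of seawater, and budget your RNA from that yield.
4. Concentrate on a 0.2 µm hollow-fibre unit behind a bubble trap, and flash-freeze within about 20 minutes of starting.
5. Remove unwanted plankton by sorting quickly into tubes chilled with dry ice.
6. Compare processed cells with an unprocessed control before comparing sites. Handling can itself lower nitrogen and photosynthesis transcripts and raise chaperone transcripts, so be cautious about inferring stress from genes that shift in that comparison.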